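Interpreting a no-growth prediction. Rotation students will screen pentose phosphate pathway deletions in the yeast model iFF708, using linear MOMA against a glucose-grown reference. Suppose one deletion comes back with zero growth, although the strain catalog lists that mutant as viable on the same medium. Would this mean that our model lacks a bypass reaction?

The bypass may already be there. Linear MOMA adds up flux changes, so a route's cost depends on the scale at which its reactions are written. That alone can change lethality in iFF708.

1. Maximize the mutant's growth. A positive value shows that the network already permits survival.
2. Multiply a few reactions on competing branches by 0.01, 0.1, 10 and 100, and divide their bounds and reference fluxes likewise. This alters weights while preserving chemistry.
3. Rerun this deletion and several others. Compare optimal growth and flux ranges in original units, so ties aren't mistaken for shifts.
4. Repeat both versions minimizing Σₘ|tₘ(mutant) − tₘ(reference)|, where tₘ sums coefficient times flux over reactions producing intracellular metabolite m. The factors cancel, so a changed minimum suggests a bug or numerical trouble. Split reversible reactions and check for two-way flux, which fakes production.
5. Try other plausible references and compare with the catalog, since scale independence doesn't ensure a correct answer.
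6. If only MOMA shifts with scaling, record its call as notation-dependent and report the turnover prediction. Search for missing reactions when step 1 gives zero.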